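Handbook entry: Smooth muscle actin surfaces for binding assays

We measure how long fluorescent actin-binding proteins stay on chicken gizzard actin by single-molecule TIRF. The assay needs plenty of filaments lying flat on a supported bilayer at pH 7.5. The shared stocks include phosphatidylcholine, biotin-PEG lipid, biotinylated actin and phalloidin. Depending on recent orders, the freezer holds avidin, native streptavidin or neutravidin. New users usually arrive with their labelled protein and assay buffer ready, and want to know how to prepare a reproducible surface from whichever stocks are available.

1. Read the linker's label before making the loading buffer. This pairing can decide whether the surface is crowded or almost empty, because negatively charged actin must approach the linker before biotin can bind.
   - Use 50 mM KCl with avidin. Its positive charge attracts filaments, so adding salt to prevent sticking also hinders capture.
   - Use 0.5–1 M KCl with native streptavidin. It is acidic, and salt screens its repulsion of actin. Nearly neutral recombinant versions may act more like neutravidin.
   - Use either 50 mM or 1 M KCl with neutravidin, which carries little net charge. Prefer it when low background is essential.
2. Form a bilayer with about 0.1 mol% biotin-PEG lipid, saturate it with linker and rinse. Leftover soluble linker would crosslink incoming filaments.
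3. Prepare a matching chamber with biotin-blocked linker and treat it identically, since coverage alone says nothing about specificity.
4. Introduce phalloidin-stabilised filaments, biotinylated on one monomer in six, at 10–100 nM actin in the chamber. Dilution limits clumping, and a cut tip limits breakage.
5. Allow ten minutes per addition and continue to a plateau. Two to five additions usually suffice.
6. Wash with five to ten chamber volumes at the loading salt concentration to clear free filaments without changing the binding conditions.
7. Look for stationary lines in TIRF, then use widefield to reveal waving or hovering filaments. If they hover over empty areas, lower the salt for avidin or raise it for streptavidin before using more actin.
8. Exchange into assay buffer and check retention, because attachment to avidin can change with salt. If the blocked chamber holds many filaments, start again with neutravidin.

These pairings have mainly qualitative support. For a new actin source, intermediate salt, another pH or charged lipids, check blocked and unblocked coverage at a few salt concentrations.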